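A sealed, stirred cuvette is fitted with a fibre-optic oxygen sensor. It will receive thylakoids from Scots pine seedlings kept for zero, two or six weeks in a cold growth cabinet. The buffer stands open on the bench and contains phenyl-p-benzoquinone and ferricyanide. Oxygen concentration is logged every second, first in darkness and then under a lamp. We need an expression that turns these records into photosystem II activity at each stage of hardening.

Buffer left open is air-saturated, which supplies the light-driven oxygen uptake of pine thylakoids. An optical sensor registers this just as an electrode does.

Let C be oxygen concentration, P production, U(C) light-driven uptake and d drift. Then

dC/dt = P − U(C) + d.

In darkness P and U vanish, so baseline subtraction removes only d. The acceptors do not abolish U, and hardening increases it. Slopes in air therefore overstate the decline in P, and turn negative when U exceeds P.

However, U(0) = 0, so starting without oxygen makes the corrected initial slope approximate P. Bubble nitrogen until the sensor reads zero. Adding thylakoids raises C again, so add them in darkness and keep bubbling back to zero. Stop the gas, seal without bubbles and promptly illuminate for 60 seconds. Because U returns as C rises, fit an early linear window:

Rate (µmol O₂/mg chlorophyll/h) = corrected slope (nmol/mL/min) × volume (mL) × 60 ÷ chlorophyll (µg).

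Report this and the 60-second yield as net values. Purging has had limited testing, so check whether matched aliquots read lower in air.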